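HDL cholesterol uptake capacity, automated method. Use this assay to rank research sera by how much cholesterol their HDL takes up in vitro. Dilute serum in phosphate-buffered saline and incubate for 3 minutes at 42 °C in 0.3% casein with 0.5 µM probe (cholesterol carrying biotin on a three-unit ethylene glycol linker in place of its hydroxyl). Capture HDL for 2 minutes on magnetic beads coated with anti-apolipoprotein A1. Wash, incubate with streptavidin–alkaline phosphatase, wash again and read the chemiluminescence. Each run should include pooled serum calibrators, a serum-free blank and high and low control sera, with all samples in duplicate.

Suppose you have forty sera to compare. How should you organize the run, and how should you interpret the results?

Let's draw what has to happen for us to see light. The probe must associate with a particle carrying apoA1, stay there through washing and leave its biotin accessible to streptavidin.

Could the tag be doing the binding instead of the sterol? To spoil our ranking, it would have to account for a sizeable, variable share of the retained probe. But the linker is short and hydrophilic, and HDL has no established high-affinity biotin site, so weak contacts at 0.5 µM should wash away. The sterol rings and tail, by contrast, partition strongly into a lipid surface. Biotin buried in a binding site would also be poorly available to streptavidin. The chemistry favours sterol in the particle and tag in the water, as intended. Free probe sticking to the beads is limited by the casein and shows up in our blank.

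Next we ask whether timing could create a ranking. With incubations of only two or three minutes, a thirty-second discrepancy could matter, but the analyser times each reaction alike. Any remaining drift should be visible in the controls.

So we can run the method as written. Our forty sera need eighty reactions, plus duplicate calibrators, blanks and controls, ideally in one run with one reagent lot. We randomize the order, separate the duplicates and place high and low controls at the beginning, middle and end. We use the same dilution throughout, subtract the blank, convert to pooled-calibrator units and repeat samples that are out of range or have discordant duplicates.

We then rank the duplicate means, treating differences within assay imprecision as ties. A higher value means more uptake of the cholesterol analogue by captured HDL per volume of serum, which can reflect both the amount of HDL and its properties. Because the probe lacks the hydroxyl and no cells are present, we are measuring incorporation without esterification or cellular efflux, which suits the ranking we want.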